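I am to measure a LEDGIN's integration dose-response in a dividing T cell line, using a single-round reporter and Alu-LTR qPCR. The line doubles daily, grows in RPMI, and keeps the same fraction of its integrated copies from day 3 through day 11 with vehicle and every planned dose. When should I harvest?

Unintegrated DNA needn't worry me, since this assay targets integrated copies. I do pause over counting after growth, which can weed out burdened cells. In primary T cells, reporter expressers appear to fall behind while drug-silenced proviruses stay, so late curves can flatten or invert.

That distortion needs retention to differ between doses. Mine is equal throughout, so any loss multiplies treated and vehicle counts by the same factor and cancels when I divide.

An ordinary late harvest will do. I will collect everything once, on day 7, normalize integrated copies to a single-copy gene, express each dose relative to vehicle, and fit the curve.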